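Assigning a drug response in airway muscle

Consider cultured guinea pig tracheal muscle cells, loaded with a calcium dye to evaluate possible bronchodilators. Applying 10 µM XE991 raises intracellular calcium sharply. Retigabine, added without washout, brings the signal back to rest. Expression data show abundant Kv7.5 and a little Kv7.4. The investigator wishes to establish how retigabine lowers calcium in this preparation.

Measure how much Kv7 current survives the blocker before proposing another target. A large calcium rise does not demonstrate complete inhibition. Under voltage clamp, divide Kv7 current in XE991 by that in vehicle, then multiply by retigabine's fold enhancement at the same voltage. A product near or above one predicts reversal through Kv7 itself. Kv7.5-containing channels retain roughly half their current in 10 µM XE991 and can rebound beyond baseline, whereas Kv7.4 is largely blocked and scarcely recovers. Findings vary among laboratories, so confirm that deeper block weakens the reversal.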